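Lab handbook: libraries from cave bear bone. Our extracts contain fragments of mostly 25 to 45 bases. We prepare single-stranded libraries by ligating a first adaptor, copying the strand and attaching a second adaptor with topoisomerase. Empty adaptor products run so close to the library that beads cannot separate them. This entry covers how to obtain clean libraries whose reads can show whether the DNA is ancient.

1. Use an HPLC-purified, 5′-phosphorylated first adaptor with a dSpacer (an abasic analogue) replacing uracil near its 5′ end, because this suppresses dimers without digestion.
2. Omit uracil-DNA glycosylase and APE 1. Even after copying, digestion can erase the 3′ C-to-T signal while 5′ damage, yield and mapping look normal.
3. Copy and amplify with uracil-tolerant polymerases so that damaged strands are read.
4. Include a blank and input dilutions, since suppression weakens at very low input.
5. Confirm that C-to-T rises at each end, because the supporting evidence is limited.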